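"The drug barely lowers methylation, so it must be weak." That reading can mislead in cells infected with Chlamydia. Delivering a drug in fresh medium already reduces their extra histone marks, perhaps by refuelling the enzymes that strip them off. Even perfectly matched handling can narrow a difference when it imitates the treatment.

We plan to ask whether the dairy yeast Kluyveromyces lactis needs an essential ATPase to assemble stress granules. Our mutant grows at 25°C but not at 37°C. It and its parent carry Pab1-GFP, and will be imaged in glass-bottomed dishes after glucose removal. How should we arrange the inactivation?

Here too, both groups must be handled before they are compared.

- Warming, like fresh medium, delivers the intervention.
- The warmed parent, like a refed control, may already have lost signal.
- Unwarmed cells, like undisturbed wells, would reveal that loss.

A diminished parental response could make the ATPase seem unnecessary. A drug can be added without refeeding, but this allele needs heat, so the aim is to limit it.

In Saccharomyces cerevisiae, an hour at 37°C can suppress glucose-starvation granules. Whether K. lactis behaves alike needs checking, so measure the parent's induction, starved minus fed, after holds from zero to 60 minutes. Start from the S. cerevisiae options of ten minutes in prewarmed 37°C medium or an hour at 33°C, and accept one only if it preserves induction and disables the ATPase. If warming thins out the parent's foci, make the hold briefer or cooler rather than starving for longer.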